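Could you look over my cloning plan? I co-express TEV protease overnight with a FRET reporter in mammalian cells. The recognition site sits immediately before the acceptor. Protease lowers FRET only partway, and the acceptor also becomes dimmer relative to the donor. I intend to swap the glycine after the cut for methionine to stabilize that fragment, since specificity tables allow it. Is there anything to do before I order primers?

A quick swap could restore acceptor brightness and look like a success simply because the reporter is no longer being cut. Your remaining FRET probably comes from intact substrate. A folded domain right beside the site can leave most molecules uncut overnight, probably by restricting access, and a substitution tolerated in vitro can then nearly abolish cleavage. I would proceed as follows.

1. Measure FRET efficiency E in single cells, correcting for bleed-through and direct acceptor excitation. Calculate R = E(with protease)/E(without protease). About 1 − R of the reporter is cleaved.

2. Vary the amount of protease plasmid. If R is still falling at the top dose and differs widely among cells, the reaction has not plateaued. With first-order kinetics, a variant of relative rate f leaves R^f. Methionine may slow cutting around tenfold, which would turn a half-cut reporter into one that is over nine-tenths intact.

3. Order primers that keep glycine at P1′, the position after the cut, and add a charged spacer of about ten residues before the acceptor. A FLAG epitope is suitable. This is the change that matters most, and it can give almost complete cleavage with much less protease.

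4. Compare the old and new constructs at the same subsaturating dose, because saturation conceals rate differences.

5. Follow the donor-to-acceptor ratio, calibrated so that intact reporter reads one. A rise suggests degradation of the freed acceptor, which you can test with a proteasome inhibitor. The spacer can preserve that fragment too, removing your reason for using methionine.

Accept the construct when modest protease gives R near zero, little scatter and a ratio near one. The evidence covers few designs, the proteasome's role is tentative, and it is unclear whether spacer charge or length matters more. Methionine combined with a spacer is untested and would need its own titration.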